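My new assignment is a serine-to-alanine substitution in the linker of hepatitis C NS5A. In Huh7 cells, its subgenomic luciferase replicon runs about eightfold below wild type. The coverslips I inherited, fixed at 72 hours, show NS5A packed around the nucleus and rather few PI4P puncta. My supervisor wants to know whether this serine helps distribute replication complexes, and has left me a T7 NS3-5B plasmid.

PI4P puncta can dwindle in a poorly replicating mutant even when distribution stays normal. I therefore need to see what an unrelated eightfold defect looks like.

I will pick two domain II mutants and verify that their NS5A levels and replication match mine. Replication is the 72-hour luciferase signal over the four-hour signal, expressed relative to wild type. Then I will stain them alongside my mutant, its phosphomimetic, wild type and a polymerase-dead replicon at comparable confluence.

For random positive cells in independent experiments, I will score distance from puncta to the nuclear edge separately from puncta number. Clustering that both controls lack is more than an effect of low replication, although it need not cause the defect. Any PI4P loss they share cannot be called specific.

The T7 plasmid is only a supplement. Some NS5A mutants cluster under T7 expression but not in replicons, so whichever answer it gives needs checking during replication. Other groups' findings vary, and I will test whether mine survive fresh RNA preparations.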